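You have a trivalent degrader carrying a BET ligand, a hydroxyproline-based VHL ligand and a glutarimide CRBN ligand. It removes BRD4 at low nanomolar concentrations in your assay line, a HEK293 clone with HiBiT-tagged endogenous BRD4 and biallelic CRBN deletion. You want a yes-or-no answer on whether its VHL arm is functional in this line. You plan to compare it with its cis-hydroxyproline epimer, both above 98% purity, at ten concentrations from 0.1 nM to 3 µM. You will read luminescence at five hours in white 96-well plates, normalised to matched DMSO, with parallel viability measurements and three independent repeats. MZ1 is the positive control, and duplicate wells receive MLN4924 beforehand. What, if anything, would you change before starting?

The degrader can in principle recruit two ligases, but this clone lacks both copies of CRBN. The usual difficulty, in which one arm conceals failure of the other, is therefore already removed. Low nanomolar activity points towards VHL, and the cis epimer tests that directly while preserving the BET ligand and glutarimide.

Contamination of the epimer could mislead. At worst, 2% active isomer would give 60 nM at the top dose, enough to degrade BRD4. However, its curve would still lie at least fiftyfold to the right. Ten concentrations over this range give roughly threefold steps, so that separation would span three or four points and be easy to see. Weak residual VHL binding would look similar.

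A single inverted stereocentre might alter permeability, but I would expect a change of a few fold, well short of that gap. A hook effect could appear near micromolar concentrations without hiding the response two or three orders of magnitude lower.

Timing also looks favourable. Efficient degradation usually proceeds over tens of minutes to a couple of hours, whereas normal BRD4 turnover and cell loss should take considerably longer. Five hours lets induced degradation dominate. Any transcriptional effect of BET inhibition or interference with the luciferase should be shared by the epimer, and the viability measurements cover acute toxicity.

MLN4924 cannot distinguish between cullin ligases, but it only needs to establish that the loss depends on one, because the epimer supplies the specificity. MZ1 shows whether VHL works in these cells. A VHL knockout or an inactive glutarimide analogue would add labour with little prospect of changing the answer.

I would start the experiment as planned. I would call the VHL arm functional if the parent removes BRD4 at concentrations where the epimer does not, with MLN4924 rescuing the signal and MZ1 behaving normally. I am highly confident that the design will give a clear answer, and I expect a yes.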